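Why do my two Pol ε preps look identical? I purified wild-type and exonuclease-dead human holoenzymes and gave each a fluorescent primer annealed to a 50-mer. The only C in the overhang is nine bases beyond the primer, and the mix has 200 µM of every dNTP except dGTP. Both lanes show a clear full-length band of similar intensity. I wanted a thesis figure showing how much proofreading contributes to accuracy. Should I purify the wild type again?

Healthy human Pol ε crosses template C about as often as the exonuclease-dead form in that mix, usually inserting A. Your gel alone is no reason to repurify.

Switch to a lone template A, G or T and withhold its complement. Keep the other dNTPs at 200 µM, match polymerase activities and add several hundred times more DNA than enzyme. Compare 100 × full-length / (full-length + stalled), which should now be lower for wild type. Experience differs between labs, so verify this with your old template alongside.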